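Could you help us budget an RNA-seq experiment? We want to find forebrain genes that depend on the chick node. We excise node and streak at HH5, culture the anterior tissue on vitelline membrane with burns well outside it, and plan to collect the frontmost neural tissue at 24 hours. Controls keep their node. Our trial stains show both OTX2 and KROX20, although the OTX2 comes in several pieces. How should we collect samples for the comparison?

Fix the culture before paying for libraries. Fragmented OTX2 suggests that the neural halves have collided and extended backwards into the open excision. Your frontmost sample could then be hindbrain, and the regional difference would masquerade as node dependence. Loose confinement can serve for detecting markers, but you are sampling by position.

1. Use filter-paper culture, and clear yolk and saline after excision.
2. Press the sides gently together with an eyelash knife until they touch, allowing the midline to heal.
3. Make small membrane burns with a soldering iron at about 250°C, hugging the complete outline so that extraembryonic tissue cannot spread. Confine stage-matched controls likewise.
4. Check contact again and note which way is anterior before incubating.
5. Stain a pilot batch to confirm that OTX2 precedes KROX20, adjusting burn distance to avoid both gaping and scorching. Success rates have not been measured, so base your egg budget on this batch.

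Test each explant's leftover tissue for CHORDIN and keep positives separate. Expect ventral markers to be missing even after healing, because axial mesendoderm is absent.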